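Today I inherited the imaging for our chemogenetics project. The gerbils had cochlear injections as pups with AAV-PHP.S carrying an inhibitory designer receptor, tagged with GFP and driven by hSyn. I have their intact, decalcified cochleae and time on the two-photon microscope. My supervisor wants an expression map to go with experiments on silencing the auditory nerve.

I could image just the ganglion, but that assumes hSyn spares inner hair cells. After this delivery, most might carry the receptor, complicating any silencing claim. Thin mid-modiolar cuts would give me too few to tell. I need their row beside its neurons, so I'll section at 220 µm, perpendicular to the modiolus, and clear after staining for GFP, calretinin and parvalbumin. Then I'll tally positive and total cells of both types, turn by turn. My hair cell cutoff will sit two standard deviations above average non-neural background.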